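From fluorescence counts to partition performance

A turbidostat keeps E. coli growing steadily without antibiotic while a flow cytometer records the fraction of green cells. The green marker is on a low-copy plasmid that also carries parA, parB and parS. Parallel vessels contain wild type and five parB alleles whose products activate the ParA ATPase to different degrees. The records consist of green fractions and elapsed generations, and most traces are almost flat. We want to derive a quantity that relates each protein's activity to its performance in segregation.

Let L be the proportion of daughters of plasmid-bearing cells born without the plasmid. If carriers and noncarriers grow equally fast, each generation multiplies the carrier fraction F by 1 − L. Thus Fₙ = F₀(1 − L)^n, and

L = 1 − (Fₙ/F₀)^(1/n).

Protein activity enters only through failed inheritance. Wherever a weakened protein still gets a copy into both daughters, L stays near its floor. Expression beside the centromere can create this condition, even from a constitutive promoter. Counting more cells improves precision but leaves the differences compressed. We therefore need an arrangement in which L responds more strongly, and supplying the proteins from another plasmid can stretch a few-fold effect to hundreds of fold. Why is unsettled, since both local loading and protein dosage may contribute.

1. Keep parS and the green marker on the test plasmid, removing both partition genes and any killing system.
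2. Express each entire operon from a compatible low-copy vector.
3. Establish the floor with wild type and the ceiling with empty vector. Choose expression that fully stabilizes the wild-type strain, since merely matching native abundance can narrow this interval.
4. Select for the supply vector alone and record F, early for unstable alleles. Check the fluorescence gate by plating, because green protein lingers after plasmid loss.
5. Compute L(mutant)/L(wild type), show the ceiling beside it, and plot loss against wild-type activity divided by mutant activity.
6. Exclude other contributions to L by confirming similar protein levels and copy numbers, with intact DNA binding, ParA binding and self-association.
7. Measure and report native-locus rates for the same alleles.

The native rates describe tolerance, while the two-plasmid rates give a sensitized ranking that bypasses autoregulation. Neither yields a minimum activity required in cells. The amplification is known from only a few mini-F alleles, so step 7 also tests whether it holds for your plasmid.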